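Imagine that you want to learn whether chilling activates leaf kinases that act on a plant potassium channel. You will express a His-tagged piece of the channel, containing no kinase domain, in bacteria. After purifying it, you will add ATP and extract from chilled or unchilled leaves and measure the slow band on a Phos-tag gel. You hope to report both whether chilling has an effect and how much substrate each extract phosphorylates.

**1. Where does the slow band come from?**

It combines molecules phosphorylated during the assay with any shifted beforehand. A fragment of the channel KAT1 leaves E. coli already carrying phosphate, so check yours for the same. If bacterial kinases supply that phosphate, the fragment would need no catalytic activity of its own.

**2. What comes before the assay?**

Compare samples incubated with and without alkaline phosphatase on Phos-tag and ordinary gels, the latter for loading. Should a slow band become fast, treat the preparation for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, containing 1 mM MgCl₂. Clear out the phosphatase, for example by nickel repurification and dialysis.

**3. Does the chilled-to-unchilled ratio answer both questions?**

It answers only the first. Phosphate common to both lanes cannot alone make them differ, but a ratio gives no absolute amount. If treatment leaves any phosphate, the raw bands will also overstate the gain. Run time-zero and extract-free controls, and report each extract's net phosphorylation as its final shifted fraction minus the starting one.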